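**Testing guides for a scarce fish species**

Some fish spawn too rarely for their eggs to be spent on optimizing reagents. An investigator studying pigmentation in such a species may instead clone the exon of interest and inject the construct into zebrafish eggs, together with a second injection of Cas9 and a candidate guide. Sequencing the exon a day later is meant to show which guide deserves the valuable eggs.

The assay depends chiefly on the source of the PCR template. Total lysate serves for chromosomal genes, but an injected construct also occupies the cytoplasm, where it appears to go largely unedited. These intact molecules dilute the indel signal and can conceal it entirely. Template should therefore come from purified nuclei.

Embryos receive 10 pg of construct and about 3 fmol of Cas9 ribonucleoprotein, twice the amount used for chromosomal targets. At 24 hours, twenty are dechorionated, washed and homogenized in ice-cold buffer. An 8-minute spin at 10,000 × g yields a crude pellet. This is resuspended in 200 µL of buffer and sedimented through 200 µL of 1 M sucrose in PBS for 8 minutes at 5,000 × g and 4°C. After a second cushion, the nuclei are digested with proteinase K and heated. The insert is amplified from backbone primers and scored with TIDE.

Scores indicate relative activity only. Validation is sparse, and transfer to other species is untested. A zebrafish target with an established guide should be cloned as a control, and its plasmid and chromosomal editing compared in one nuclear preparation.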